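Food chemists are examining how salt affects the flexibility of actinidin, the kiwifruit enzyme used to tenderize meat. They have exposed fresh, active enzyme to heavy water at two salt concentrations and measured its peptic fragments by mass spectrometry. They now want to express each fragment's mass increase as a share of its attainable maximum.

Observed gain equals exchanged fraction times attainable gain, so that fraction is the sample's gain divided by the fully deuterated control's gain.

This denominator exists only if the fragment survives. Actinidin might cut itself at its target residues even in 6 M guanidine, so block it with E-64 before denaturing.

The denominator also requires unchanged chemistry. E-64 attaches to the catalytic cysteine and can hide its fragment, so prepare an uninhibited control too, using that fragment if it persists.

Self-cleavage here is extrapolated from another protease. Fragments rescued by E-64 would support it.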